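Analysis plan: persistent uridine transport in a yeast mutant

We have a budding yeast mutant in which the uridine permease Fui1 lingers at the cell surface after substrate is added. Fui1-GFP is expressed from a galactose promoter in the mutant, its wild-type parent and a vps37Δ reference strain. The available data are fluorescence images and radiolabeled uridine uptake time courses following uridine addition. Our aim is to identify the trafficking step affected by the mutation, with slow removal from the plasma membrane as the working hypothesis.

The existing curves measure net clearance. They cannot separate slow entry from normal entry followed by return to the surface. Cycloheximide may separate them, because it prevents detectable recycling of Fur4 in vps37Δ. That evidence covers one cargo, one mutant, one dose and one hour, so we will first test it for Fui1.

Stage 1 establishes whether the drug blocks return.

1. We will induce the vps37Δ strain with galactose for about 90 minutes, chase with glucose for 20 minutes, and measure uptake. Repression alone will limit synthesis, since adding the inhibitor to every culture could erase recycling.
2. We will remove carbon for about 60 minutes and verify that surface fluorescence has disappeared.
3. Half the culture will receive glucose, and half glucose plus 0.1 mg/ml cycloheximide.
4. We will collect images and uptake at about 3, 10, 30 and 60 minutes. Recovery is 100 × uptake / pre-starvation uptake.

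We will proceed only if fluorescence and transport return without the drug and fail to return with it. Otherwise, cycloheximide curves cannot be assumed to isolate internalization.

Stage 2 locates the defect.

1. Mutant and parent, with Fui1 at the surface, will each receive either uridine or cycloheximide and be followed for up to two hours.
2. After confirming that cycloheximide triggers clearance in the parent, we will fit ln(percentage of initial uptake) against time for the drug-treated cultures. The negative of the slope estimates the internalization rate.
3. A shallower mutant slope will point to impaired internalization. Matching slopes, together with delayed clearance in uridine, will point to increased recycling, plausibly from faulty multivesicular body sorting.

Because the triggers differ, we will support a recycling interpretation by checking that surface Fui1 is normally ubiquitinated. We will report slopes with confidence intervals, recognizing that agreement leaves room for a subtle entry defect.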